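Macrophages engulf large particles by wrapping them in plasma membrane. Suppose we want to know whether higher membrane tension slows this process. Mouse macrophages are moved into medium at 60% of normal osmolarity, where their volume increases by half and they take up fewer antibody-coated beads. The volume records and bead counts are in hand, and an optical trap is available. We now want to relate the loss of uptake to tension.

First establish whether tension changed at all. Macrophages carry abundant surface folds, which can apparently open at almost constant tension. Neither swelling nor reduced uptake therefore demonstrates a rise.

For a roughly spherical cell, the apparent area ratio is A/A₀ = (V/V₀)^(2/3). A volume ratio of 1.5 demands about 30% more area. If the accessible reserve comfortably exceeds this, predict an unchanged tether force.

To test that prediction, pull tethers from the same cells before and after dilution, matching the timing and adhesion conditions of the uptake assay. Include an isotonic sham exchange and a perturbation known to alter force. Collect enough pairs for the confidence interval to exclude the smallest meaningful change. Apparent tension is T = F²/(8π²κ), where F is tether force and κ is bending rigidity.

If force stays level, consider cell shape or osmotic side effects as causes of the reduced uptake. The expectation of level force comes from neutrophil-like cells, and laboratories report mixed results, so verify it in your macrophages.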